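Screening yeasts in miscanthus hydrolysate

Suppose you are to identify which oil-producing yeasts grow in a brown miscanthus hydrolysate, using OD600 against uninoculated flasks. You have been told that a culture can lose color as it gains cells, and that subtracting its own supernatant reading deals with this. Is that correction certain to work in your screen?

No. It follows from standard photometry but is untested here. Clostridium thermocellum can lighten poplar hydrolysate medium to below its blank, on the evidence of negative readings and visible fading without color measurement. For yeasts in miscanthus, assume neither fading nor a matching blank.

1. Sample from time zero, because any correction needs a baseline.
2. Keep the ordinary blank for strong rises, which still indicate growth.
3. For flat traces, promptly compare culture and blank supernatants at 600 nm against water, because lost color can cancel added turbidity. If they match, the flat reading stands.
4. For lighter supernatants or negative traces, read each whole sample against water, spin it clear, and promptly read the supernatant at the same path length. Follow whole minus supernatant over time, since this removes the culture's own background.
5. Treat uninoculated medium identically, to reveal solids that form without cells.
6. Confirm apparent or borderline growth by cell counts, because pelleted precipitate is included in the difference.

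Advance every yeast that shows a strong ordinary rise or a corrected rise confirmed by counting.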